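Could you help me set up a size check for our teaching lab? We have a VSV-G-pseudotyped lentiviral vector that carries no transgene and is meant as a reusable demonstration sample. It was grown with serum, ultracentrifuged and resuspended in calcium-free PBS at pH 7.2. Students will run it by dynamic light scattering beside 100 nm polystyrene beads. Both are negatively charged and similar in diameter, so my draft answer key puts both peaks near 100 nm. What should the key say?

Keep that answer for the beads, but expect the vector's main peak near 400-500 nm, with some free particles. Purification removes the serum proteins that keep virions apart, and they then stick together despite their charge. Dilution in PBS will not reliably separate them. These sizes rest on limited evidence, so rehearse the exercise with your stock.

1. Filter only the buffer, since a 0.2 µm filter removes the clusters.
2. Prepare several vector dilutions, each with 0, 1 and 10% serum, keeping the pH below 7.4. Count any serum carried over.
3. Measure these, their diluents and an identically processed mock harvest at fixed attenuation and measurement position.
4. Calculate R, the large peak's intensity divided by the free-virus peak's intensity. It should fall as serum per virion rises, with dispersed particles appearing near 60-100 nm.
5. Serum's own scattering also lowers R, so filter spare aliquots. Dispersed vector keeps its signal, while clustered vector loses its large peak.

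The key should also explain that R is not a number ratio, because large particles dominate scattering.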